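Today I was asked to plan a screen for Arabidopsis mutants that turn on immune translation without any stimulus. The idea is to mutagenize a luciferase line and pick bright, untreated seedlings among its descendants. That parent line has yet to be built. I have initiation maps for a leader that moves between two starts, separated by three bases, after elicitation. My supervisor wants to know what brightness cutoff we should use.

I cannot choose a cutoff until I have a quiet parent. With the native junction and a simple frameshift, ordinary scanning past the first start would produce luciferase, and modest mutants could disappear into that background.

So I will build the parent with three edits. The first start gets a strong plant context, rich in adenine with a purine at −3. The gap gets a 15-nucleotide spacer. One further base brings it to 19 and makes the first start an out-of-frame decoy. The context and spacer must go in together, because each can leave residual expression on its own. Neither a stronger decoy nor losing the native downstream sequence need cost me the response. Luciferase will begin at the second start behind the full-length leader, with no stray start or decoy-frame stop in the junction.

Fifteen is only a starting value, drawn from qualitative work on one leader. I will check that stable lines brighten on elicitation without gaining mRNA, then set the cutoff above the spread of untreated parental seedlings.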